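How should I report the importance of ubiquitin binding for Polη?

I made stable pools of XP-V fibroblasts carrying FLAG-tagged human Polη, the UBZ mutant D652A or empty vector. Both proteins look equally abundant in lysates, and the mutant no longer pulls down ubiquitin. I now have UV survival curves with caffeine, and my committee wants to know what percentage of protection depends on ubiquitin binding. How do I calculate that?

Most people place the mutant between wild type and vector and credit the gap to ubiquitin binding. That can exaggerate the requirement. UBZ point mutants can accumulate poorly on chromatin and protect much less than a nuclear-targeted protein with no UBZ, and neither of your checks would reveal this.

Add four pools at matched expression: residues 1–511 with a C-terminal nuclear localization signal, a full-length PIP2 mutant (the truncation loses this PCNA-binding box), a full-length triple PIP mutant, and the truncation with PIP1 and PIP3 mutated. Blot chromatin fractions from every pool, with and without UV.

Using the dose leaving 37% survival, calculate rescue lost as (wild type − construct)/(wild type − vector). Report the truncation's loss minus the PIP2 mutant's. If D652A is scarce on chromatin and does worse than the truncation, its extra defect cannot be assigned to ubiquitin binding, which both lack.

The last two pools test redundancy: weaker rescue by the PIP-mutated truncation supports a UBZ role. Call your percentage approximate, because truncating also removes RAD18-binding, REV1-binding and regulatory sites.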